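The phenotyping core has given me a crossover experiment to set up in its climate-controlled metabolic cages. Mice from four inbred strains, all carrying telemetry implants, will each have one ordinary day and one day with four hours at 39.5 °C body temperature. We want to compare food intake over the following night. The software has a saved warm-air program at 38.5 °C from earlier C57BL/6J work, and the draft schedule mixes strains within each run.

I'll find each strain's own air setting first, taking two or three mice upward from about 33.5 °C. Watching five-minute readings, I'll increase by 0.5–1 °C only after a plateau under target, back off near 40 °C, and pull and cool any animal at 40.5 °C or in distress. Strains can share a run only if one setting holds them all at 39–40 °C.

The saved program could overheat some, because requirements can lie five degrees apart. C58/J, though cooler at rest than C57BL/6J, tops 40 °C in air that warm.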